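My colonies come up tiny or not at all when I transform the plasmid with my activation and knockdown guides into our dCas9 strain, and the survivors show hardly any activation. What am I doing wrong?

My best bet is that the guide plasmid is toxic with dCas9, and your survivors are mutants that have broken the system, which would explain both symptoms.

The likeliest culprit is a knockdown guide repressing something the cells need, either its target, a downstream gene or an off-target. As few as nine matching bases next to a PAM can be enough, so check for those near essential genes and try two new spacers. Next comes burden from the activator or activated gene, which calls for weaker expression or lower copy number. Also confirm that your plasmids have compatible origins.

To separate these, transform equal amounts of empty vector, a non-targeting version, each guide alone and the full plasmid into strains with and without dCas9. If one guide fails only with dCas9, blame that guide or its target. If the non-targeting version also fails, suspect burden or the backbone.

Meanwhile, sequence whole plasmids from three survivors, and check dCas9 too. Deletions between repeated promoters or scaffolds mean you should diversify those parts. If everything is intact, check the activation guide's position, since a few bases matter. If that guide is an MS2 scaffold RNA and works alone, a plain knockdown sgRNA may be outcompeting it for dCas9. This varies between setups, so check that a non-targeting sgRNA also cuts activation before giving both guides the MS2 scaffold.

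For the next attempt, keep dCas9 uninduced, add 0.2% glucose if it is arabinose or lactose controlled, grow at 30 °C and include small colonies among your picks. If dCas9 is constitutive, make the guides tightly inducible.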